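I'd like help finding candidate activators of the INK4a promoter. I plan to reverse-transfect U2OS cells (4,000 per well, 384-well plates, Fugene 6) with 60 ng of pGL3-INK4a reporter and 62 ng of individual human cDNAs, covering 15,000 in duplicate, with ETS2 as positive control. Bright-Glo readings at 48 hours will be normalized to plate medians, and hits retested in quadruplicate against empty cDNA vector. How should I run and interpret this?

Bright-Glo tells me how much active luciferase is in a well, which reflects cell number, transfection and general expression as well as promoter activity. If no cDNA activated INK4a, I would still see an upper tail of bright wells, and some would repeat against empty vector.

Could that swamp the real hits? Homeobox factors, for example, recognize short AT-rich motifs that also occur in plasmid backbones, and other cDNAs could raise expression generally. Growth differences over 48 hours should mostly be modest beside a severalfold activation. Backbone effects can be larger for individual clones, but they would need to fill hundreds of top positions to crowd real activators out of a generous shortlist. That seems unlikely, so I would sort them out during follow-up and would not discard homeobox hits on suspicion.

I also wonder whether activating INK4a would arrest the cells and hide its own signal. Endogenous p16 is silenced by methylation in U2OS, so that feedback should be slight, while the transfected promoter remains available. This suits the screen, although it makes U2OS a poor place to confirm endogenous induction.

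I would go ahead as planned. First I would pilot Fugene at roughly 3 µl per µg of DNA, or about 0.37 µl per well, and check that ETS2 separates clearly from empty vector. I would put both controls on every plate, let complexes form before adding cells, and equilibrate plates to room temperature before reading. Median normalization is reasonable because most cDNAs will be inactive. Clones reaching roughly threefold in both duplicates, with the cutoff adjusted to the observed noise and ETS2 response, would go into the quadruplicate retest. Those that repeat are the candidate activators you want. To take them further, I would look for preferential activation of INK4a over an unrelated promoter in the same pGL3 backbone, then for increased p16 mRNA and protein in early-passage human fibroblasts.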